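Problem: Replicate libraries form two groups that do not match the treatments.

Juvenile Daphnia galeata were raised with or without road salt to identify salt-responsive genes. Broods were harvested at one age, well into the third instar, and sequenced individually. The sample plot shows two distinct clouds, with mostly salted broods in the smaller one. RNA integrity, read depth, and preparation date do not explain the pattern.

The usual first move is to add replicates and repeat the salt-versus-control test. That preserves any systematic difference in molt progress. Same-age broods can occupy separate molt sub-stages that overshadow treatment, and an excess of slower salted broods makes premolt genes look switched off.

**Diagnosis:** Shade the plot by kkv (chitin synthase 1) and nvd1 (neverland1). High levels in one cloud and intermediate levels in the other suggest premolt and transitional broods. This interpretation comes from one D. pulex clone, so check it against animals with observed molt times. If the markers do not differ, keep the broods and seek another cause.

**Remedy:** Test salt only within clouds holding replicates of both conditions. Record the imbalance and any removals. Variance-stabilize the two markers' counts and call their first principal component `phase`. Then test `~ phase + salt` against `~ phase` by likelihood ratio, and see which fold changes survive.

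**Limits:** Without overlapping scores, collect again at several ages. Effects that salt produces by slowing development disappear on adjustment, so analyze phase separately.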